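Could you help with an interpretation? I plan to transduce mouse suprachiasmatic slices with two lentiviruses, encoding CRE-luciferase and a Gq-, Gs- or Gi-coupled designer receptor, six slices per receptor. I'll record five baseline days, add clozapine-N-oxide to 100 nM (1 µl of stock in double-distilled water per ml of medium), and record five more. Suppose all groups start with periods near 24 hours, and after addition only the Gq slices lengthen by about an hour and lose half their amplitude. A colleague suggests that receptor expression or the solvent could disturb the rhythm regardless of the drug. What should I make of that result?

I'll start with receptor expression. An overexpressed designer receptor can signal without ligand, and transduction can stress a slice. But the receptors are present throughout the five baseline days, when all groups run near 24 hours. To explain the result, an expression effect would have to stay hidden and then appear at the time of addition, only in the Gq slices. Slowly rising expression might cause a drift, but it is a poor explanation for a change tied to dosing.

Next I consider the solvent, which is water at one part per thousand. That lowers osmolarity by roughly 0.3 mOsm per litre, far too little to plausibly add an hour to the period or halve the amplitude. Opening the dish might nudge the phase, and slices damp with time, but the Gs and Gi slices get the same water, handling and days in culture without changing. They also get the same clozapine-N-oxide, which argues against an off-target drug effect. A Gq group given water alone would formally test for a receptor-specific sensitivity to handling, but I wouldn't expect it to alter the reading.

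I would therefore take the result at face value: activating the Gq-coupled receptor lengthens the period of the CRE-luciferase rhythm by about an hour and halves its amplitude, while the same treatment of Gs and Gi slices does not. I'd tell your colleague that each slice's baseline controls for expression, and the other two groups control for the solvent.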